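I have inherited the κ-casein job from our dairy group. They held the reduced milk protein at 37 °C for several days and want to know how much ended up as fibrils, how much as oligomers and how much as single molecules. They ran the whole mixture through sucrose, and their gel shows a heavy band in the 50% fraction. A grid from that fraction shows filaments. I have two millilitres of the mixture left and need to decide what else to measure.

I can't assign that band yet, because dense oligomers could lie alongside fibrils and a grid won't weigh either. That overlap is known mainly from one synuclein variant, so I'll validate my separation with casein fibrils and microscopy.

First I'll pellet fibrils in sucrose-free buffer at 100,000g for 30 minutes. Supernatant concentration over total gives s, making the fibril share 1 − s. Then I'll immediately run the supernatant through 10–50% sucrose at 113,000g for 4 hours. If m is the recovered share running with control monomer, monomer is s × m and oligomer is s × (1 − m).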